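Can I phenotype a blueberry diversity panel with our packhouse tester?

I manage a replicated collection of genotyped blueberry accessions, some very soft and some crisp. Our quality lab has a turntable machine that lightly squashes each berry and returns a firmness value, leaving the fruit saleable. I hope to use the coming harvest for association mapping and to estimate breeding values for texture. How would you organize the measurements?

Most people would map the average machine value, but one whole-berry number may mix skin, flesh, size and water status, hiding genes that act differently on the two tissues. In strawberry, separate hand ratings can reveal considerably more genetic signal. That evidence is limited and its cause unconfirmed, so treat blueberry as an open question.

Get your raters to agree on technique and on nine-point scales for skin strength and flesh firmness. Try a thumb rub and a light squeeze, checking that these actually distinguish your accessions. Measure ripe fruit the day you pick it, machine first, and log the rater and date. Obtain adjusted means for each trait with accession fixed and rater and date random.

Now compare heritabilities, using H² = Vg/(Vg + Ve/r), with genotypic variance Vg, residual variance Ve and r replicates. Also predict a withheld fifth of the accessions from the rest, about 100 times. Rely on the turntable alone only if it equals or beats the ratings on both counts, however well it correlates with them.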